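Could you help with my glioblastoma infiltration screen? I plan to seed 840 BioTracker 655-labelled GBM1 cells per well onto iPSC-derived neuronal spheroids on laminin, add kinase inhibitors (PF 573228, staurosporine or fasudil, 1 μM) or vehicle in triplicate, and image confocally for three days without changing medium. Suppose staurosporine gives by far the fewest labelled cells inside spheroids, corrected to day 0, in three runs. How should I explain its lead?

I start with what the count responds to, which is dye fluorescence inside a spheroid. For a tumour cell to add to it, that cell must survive, stay attached, move inward and keep its label. Losing any of those lowers the count, and correcting to day 0 only accounts for the starting numbers.

So what would I see if staurosporine had no specific effect on migration? It inhibits a very broad range of kinases, and 1 μM is a standard dose for inducing apoptosis, often within hours to a day. Here it stays on for three days. To explain the lead, it would have to kill or disable a large share of the cells before they enter, and I expect that even allowing for some apoptosis resistance in glioblastoma. PF 573228 and fasudil should be much gentler at this dose. Toxicity alone would therefore give this ranking in all three runs.

Could the images reassure me? The dye can persist in dead cells and fragments, so remaining fluorescence does not establish survival. I also expect the neurons to suffer, which could shrink or loosen the spheroid and shift the boundary that defines inside. That could move the count either way, but it is probably secondary to losing the tumour cells.

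I would explain the lead as most likely cytotoxicity, and would not rank staurosporine as the best infiltration inhibitor. I would keep it as a positive control for death, add a caspase reporter and a dead-cell stain spectrally separate from BioTracker 655, and count live tumour cells both inside and outside the spheroids. Then I would titrate down into the low nanomolar range and track cells at early times. Only a fall in the fraction of live cells entering, at a dose that spares tumour cell numbers and spheroid integrity, would support a migration effect.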